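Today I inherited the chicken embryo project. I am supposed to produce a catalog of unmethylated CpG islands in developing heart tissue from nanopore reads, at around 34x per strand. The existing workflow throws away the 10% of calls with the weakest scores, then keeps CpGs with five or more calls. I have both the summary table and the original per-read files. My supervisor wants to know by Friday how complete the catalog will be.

I cannot infer completeness from depth, because weak calls recur at the same CpGs. Those seem to be mostly unmethylated, which is exactly what I am cataloging. I could lose a tenth of island sites, though that estimate is tentative and may not transfer to chicken. I will return to the per-read files, keep one genome-wide cutoff, and tally total calls N and passing calls V per site and strand. For islands, promoters and GC bins separately, I will report count(N ≥ 5 and V < 5) over all sites, listing N < 5 apart.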